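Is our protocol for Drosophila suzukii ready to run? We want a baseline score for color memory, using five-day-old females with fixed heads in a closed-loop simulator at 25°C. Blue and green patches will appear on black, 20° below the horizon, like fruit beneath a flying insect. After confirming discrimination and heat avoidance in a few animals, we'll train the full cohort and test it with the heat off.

You've placed the cues by ecological intuition, and both preliminary checks measure something other than retention. An animal can see a stimulus and escape punishment near it, yet show no memory when it falls on that part of the eye. Such checks can approve a layout that fails at its real purpose.

That happens in D. melanogaster: on black, color patterns at or below eye level can yield almost no memory, however natural the lower field seems for food. With the mechanism unknown, I can't promise that suzukii is the same. I do suspect that your baseline would come out too low and make the species look like a poor learner.

Hold the full cohort until you've checked elevation. Make 20° above the eye's equator your provisional center, and measure and level every head, since upward pitch lowers the pattern in the frontal field. Run separate groups at −20°, −10°, 0°, +10°, +20° and +30°. Compare heat-off preference indices with a Kruskal-Wallis test, then repeat the best position in fresh flies before adopting it for the baseline.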